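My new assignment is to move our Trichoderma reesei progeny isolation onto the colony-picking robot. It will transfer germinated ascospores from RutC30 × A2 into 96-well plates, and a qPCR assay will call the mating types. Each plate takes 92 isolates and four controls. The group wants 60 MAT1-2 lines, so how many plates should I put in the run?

Each call on the qPCR readout will come from a spore that formed, germinated and grew in a well. The robot samples those survivors just as my needle would. In RutC30 × A2, only around 25% of them are MAT1-2, even with every germling taken, so automated picking won't bring the figure up to half.

That rules out my first thought of two plates. Their 184 isolates would hold about 92 MAT1-2 lines at 1:1, but I should really expect about 46.

The proper sum is 60 divided by 0.25, or 240 growing wells on average. If the proportion carries over to this batch, about 290 gives me 95% assurance. Three plates hold only 276, whereas four hold 368 and leave room for failed transfers.

I'll set the picker to accept small colonies as well as large ones, put both parents among the controls, and count types before anyone filters on secretion. A tally from the best producers would overstate the MAT1-2 share. I'm programming four plates.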